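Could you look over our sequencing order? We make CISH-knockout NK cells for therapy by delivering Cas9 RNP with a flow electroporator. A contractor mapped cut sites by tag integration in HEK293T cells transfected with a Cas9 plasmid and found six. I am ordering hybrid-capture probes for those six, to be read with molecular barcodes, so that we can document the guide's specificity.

Widen the order first. All six sites could be unedited in NK cells while others carry indels, because tagging misses some breaks and susceptibility can shift with cell type and delivery. Barcodes cannot rescue a locus you never capture.

Add probes for every genomic match with up to three mismatches in the guide's 19 PAM-proximal bases, even those negative in HEK293T. Sequence both sets deeply in NK cells from your actual process, alongside donor-matched controls, and repeat faint positives in another donor. How often this uncovers extra sites is poorly known, so let the results decide your claim.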